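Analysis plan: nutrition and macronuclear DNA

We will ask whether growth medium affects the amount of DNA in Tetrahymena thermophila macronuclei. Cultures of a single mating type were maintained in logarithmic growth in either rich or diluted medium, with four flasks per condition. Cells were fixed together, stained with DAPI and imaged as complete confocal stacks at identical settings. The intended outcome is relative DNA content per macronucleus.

Sum the background-corrected DAPI signal over each entire macronucleus, because mean brightness alone confounds DNA amount with nuclear volume. Calculate integrated signal as the sum of voxel intensities − (voxel count × mean background per voxel).

DAPI is a suitable label for this comparison. It appears to underestimate DNA in the Pdd1p heterochromatin bodies that form in new macronuclei late in conjugation, and those are assessed with an anti-DNA antibody supported by in situ hybridization. Growing cells of one mating type do not conjugate or form these bodies, so no additional DNA label is planned.

We will segment macronuclei in three dimensions, leave out the adjacent micronuclei, and estimate background from nearby cytoplasm. Saturated, truncated or visibly dividing nuclei will be excluded with the condition labels concealed. Each flask will contribute one median, and we will report the ratio between media with a confidence interval based on flasks. Full distributions will also be shown, since cell-cycle stage influences DNA content. All values will be expressed relative to rich medium.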